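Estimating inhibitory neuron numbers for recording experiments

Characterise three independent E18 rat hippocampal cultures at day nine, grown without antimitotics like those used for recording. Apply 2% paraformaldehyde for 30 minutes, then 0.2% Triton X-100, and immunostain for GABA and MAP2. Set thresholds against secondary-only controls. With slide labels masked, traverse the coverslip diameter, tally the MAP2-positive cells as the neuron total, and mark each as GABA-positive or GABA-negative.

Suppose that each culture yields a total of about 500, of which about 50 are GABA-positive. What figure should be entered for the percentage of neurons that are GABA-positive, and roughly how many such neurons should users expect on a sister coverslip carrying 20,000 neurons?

The denominator rests on MAP2 alone, and cultures grown without antimitotics will contain plenty of astrocytes by day nine. Counting astrocytes as neurons would lower the GABA-positive percentage, while missing neurons could move it either way, depending on which ones were missed.

Neither is likely to matter here. By day nine, both excitatory and inhibitory hippocampal neurons have strong MAP2 staining in their cell bodies and dendrites. Any signal in astrocytes is generally faint, and their flat shape is easy to distinguish from a rounded neuronal cell body with tapering dendrites. The error would also have to be large to change the estimate. Even if 25 of the 500 cells were wrongly included, the result would move only from 10% to 10.5%. To bring the true figure to 15%, a third of the counted cells would have to be glia. MAP2 is therefore a suitable way to define the neuron total.

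Each culture gives about 50 out of 500, or 10%, which is a reasonable proportion for embryonic hippocampal cultures. Counting alone contributes a standard error of roughly 1.3 percentage points per culture, or 0.8 for the pooled 1,500 cells. This corresponds to a rough 95% interval of 8.5% to 11.5%, before any variation between preparations. Report the mean and standard deviation of the three culture percentages, since the culture is the independent replicate.

The sister coverslips share the same preparation and growth conditions, so the proportion can be applied directly: 0.10 × 20,000 = 2,000.

**Enter about 10% of MAP2-positive neurons as GABA-positive at day nine (three cultures, about 1,500 neurons scored).** Users should expect **about 2,000 GABA-positive neurons** on a coverslip carrying 20,000 neurons, or roughly 1,700 to 2,300 allowing for counting uncertainty. About one in ten neurons chosen at random for recording will be GABAergic.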